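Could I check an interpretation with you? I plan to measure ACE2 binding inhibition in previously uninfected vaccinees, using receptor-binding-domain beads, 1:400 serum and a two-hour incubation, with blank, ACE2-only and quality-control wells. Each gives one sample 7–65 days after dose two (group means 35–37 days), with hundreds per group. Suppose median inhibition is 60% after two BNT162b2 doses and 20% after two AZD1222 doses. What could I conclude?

A misleading result with clean control wells would have to originate before the plate, since those wells say nothing about who was bled or when. Timing is the obvious candidate. Antibody rises for roughly two weeks after dose two and then wanes, so a sample from day 14 can differ substantially from one taken on day 65. To manufacture this gap, however, one group would need to be sampled mostly near its peak and the other mostly well away from it. The group means differ by at most two days, which, with a rough half-life of one to two months, changes antibody levels by only a few percent. Differently shaped sampling distributions could add some distortion, but hardly the severalfold difference in activity that 60% versus 20% implies. Plotting inhibition against sampling day would readily confirm this.

The wells also cannot see differences between recipients, since vaccines were often allocated by age or occupation. Age affects responses, and adjustment could shift the gap, but ordinary imbalances are unlikely to erase 40 percentage points. That would take something drastic, such as one group being largely immunosuppressed, and nothing described suggests it.

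The straightforward reading therefore holds. About five weeks after dose two, previously uninfected BNT162b2 recipients have substantially greater serum ACE2-blocking activity against the tested receptor-binding domain than AZD1222 recipients, most plausibly because of the vaccination regimen. This is consistent with stronger neutralising antibody responses. Because percentage inhibition at 1:400 is a nonlinear measure, it should be reported as 60% versus 20%, without translating it into threefold higher titres or protection.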